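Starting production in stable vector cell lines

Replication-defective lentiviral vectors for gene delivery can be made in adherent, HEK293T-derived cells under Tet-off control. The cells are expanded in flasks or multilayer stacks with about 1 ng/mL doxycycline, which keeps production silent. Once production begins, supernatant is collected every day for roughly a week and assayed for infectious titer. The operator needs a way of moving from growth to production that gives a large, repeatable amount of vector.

The transition is made by medium exchange alone. Although rinsing out the repressing drug seems prudent, it tends to reduce overall yield and widen the differences between vessels. The probable cause is that it loosens weakly adherent cells, to a degree that depends on the operator, and so cuts the run short.

A rinse is also unnecessary. Neglecting intracellular drug, the concentration after an exchange equals the initial concentration × retained volume / (retained volume + fresh volume). A carryover of 2% thus means a fiftyfold reduction, which is repeated the following day.

1. Plate about 20,000 cells/cm² and culture them with doxycycline for 96 hours. Poly-L-lysine coating is not needed.
2. Drain the vessel gently. Apply no rinse of either buffer or medium.
3. Without delay, slowly introduce warm complete medium lacking doxycycline, at 0.16–0.24 mL/cm². A ten-layer stack takes about 1,000–1,500 mL.
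4. Level the liquid among the layers and resume incubation.
5. After 24 hours, discard the medium and replace it.
6. Collect and replace the medium at 48 hours and every day thereafter, stopping when detachment is substantial.
7. Determine infectious titer and count detached cells in each collection.

Performance is expressed as cumulative yield per area, Σ(titer × harvest volume) / growth area, across replicate vessels. This figure should also govern the fill volume, because additional medium may only dilute the product. Early titers are a poor guide, as washed cultures can peak strongly and then fall steeply, sometimes with little cell loss. Verify the process at final scale, allowing for about a quarter less per area in ten layers than in one.

The supporting evidence is limited to a single producer pool, and the size of the benefit is uncertain. A direct comparison of washed and unwashed vessels is warranted with another line, a much higher doxycycline dose, a need for early harvests only, or slow induction in an intact monolayer.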